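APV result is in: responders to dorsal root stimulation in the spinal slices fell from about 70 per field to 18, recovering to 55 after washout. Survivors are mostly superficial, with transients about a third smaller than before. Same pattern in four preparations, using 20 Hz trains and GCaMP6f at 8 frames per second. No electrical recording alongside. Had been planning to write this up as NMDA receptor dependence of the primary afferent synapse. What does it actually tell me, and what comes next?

It tells you that NMDA receptors help recruit dorsal horn neurons during 20 Hz afferent trains. A roughly 75% loss that largely reverses in four preparations is convincing, and the shortfall after washout could be residual drug or rundown. It doesn't place those receptors at the primary afferent synapse.

The likeliest explanation is that APV removes the slow depolarisation that summates during a train, so fewer cells spike and polysynaptic recruitment collapses. Fast afferent transmission is mainly AMPA mediated and could be intact. Superficial survivors fit with strong direct input, but don't prove it. Detection also matters, since shrinking every transient by a third would push weak responders below threshold, and some of the lost calcium may have entered through NMDA receptors themselves.

First, reanalyse the same ROIs across all three conditions using amplitudes, with preparation as your n. Average the trials of the lost cells to look for residual responses, and compare superficial and deep cells matched for baseline amplitude. If deep cells still lose more, the pattern goes beyond thresholding.

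Next, compare single shocks with trains before, during and after 50 µM D-APV, allowing 20 to 30 minutes for washout and including time-matched vehicle slices. Add a dorsal horn field electrode and, if possible, record the root volley to confirm stable input. A preserved early synaptic field with reduced late activity would support summation or network recruitment. Finish with 10 µM NBQX plus APV.

To make the synaptic claim, patch superficial neurons and identify monosynaptic EPSCs by stable latency and no failures at about 20 Hz for Aβ or 2 Hz for Aδ fibres, and no failures at 1 Hz for C fibres. Then measure the APV-sensitive component at +40 mV against the AMPA current at −70 mV, with a caesium internal and inhibition blocked.

For now, you can write that "NMDA receptor blockade reversibly reduces dorsal horn calcium responses to repetitive dorsal root stimulation."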